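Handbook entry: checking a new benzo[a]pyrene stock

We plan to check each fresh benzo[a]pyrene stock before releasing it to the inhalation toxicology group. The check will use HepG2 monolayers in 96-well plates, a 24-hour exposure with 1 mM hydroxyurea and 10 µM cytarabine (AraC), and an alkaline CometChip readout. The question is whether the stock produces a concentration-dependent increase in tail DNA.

The planned inhibitor concentrations are right for this job. They cause trouble in primary bronchial epithelium grown at the air-liquid interface, where they increase damage in vehicle controls and should be cut to 0.25 mM and 2.5 µM. Although the stock is destined for inhalation work, the cells being exposed here are HepG2 monolayers. In these, the full-strength pair shows dose-dependent damage over a low background.

1. Seed the wells evenly and let the cells attach. Similar density makes responses comparable across the plate.
2. Make a dilution series of the new stock, holding DMSO constant. Otherwise a solvent effect could pass for a dose response.
3. Add 1 mM hydroxyurea and 10 µM AraC along with the treatment, and leave them on for all 24 hours. Bulky adducts do not themselves make comet tails, and the inhibitors keep the breaks made during their excision from closing.
4. Include vehicle wells with the same inhibitors, plus the usual wells with vehicle alone. The former are the baseline for the treated wells, while the latter show the condition of the cells.
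5. Include one concentration of the previous stock. It helps distinguish a weak stock from a poor run.
6. Measure viability in parallel wells, because cell death can also break DNA.
7. Harvest the cells, load the chip, and carry out lysis, alkaline unwinding and electrophoresis on all groups together. Shared processing keeps technical differences small.
8. Score percent tail DNA and plot the increase over the inhibitor-treated vehicle. This isolates the contribution of benzo[a]pyrene.

Keep the standard recipe, and release the stock when it gives a graded response at noncytotoxic concentrations in line with the previous lot.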